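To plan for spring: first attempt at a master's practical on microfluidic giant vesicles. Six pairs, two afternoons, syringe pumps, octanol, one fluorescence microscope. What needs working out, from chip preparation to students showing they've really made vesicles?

I'd make the chips beforehand, and give students one afternoon for production and one for verification. The microscope is your bottleneck, since tuning a junction can take half an hour. Run three groups of four in hour-long slots, or borrow basic microscopes for production.

Prepare about twelve to eighteen PDMS chips, because coating often fails. Treat only the outer and exit channels with 5% PVA, holding air pressure on the other inlets, then clear and bake at 120 °C for 15 minutes.

Start with 2 mg/mL DOPC in octanol with 0.1 mol% fluorescent lipid, 15% glycerol in both aqueous phases and 5% poloxamer 188 outside. Use 200 mM sucrose inside and matched glucose outside so vesicles sink. Syringe pumps respond slowly, so use small glass syringes and short, stiff tubing, filter the aqueous solutions, and establish flow rates a month ahead, with the outer fastest.

On day two, students can distinguish solid bright oil drops from thin rings enclosing a soluble dye. A ring could still be a double emulsion, so add alpha-hemolysin and look for calcein leakage against a buffer-only control, which is good evidence of a bilayer. Hypertonic deflation into floppy shapes is a cheaper, toxin-free alternative.

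Rehearse everything with a novice, including overnight storage, and keep spare vesicles and recorded images so that a blocked chip doesn't end anyone's practical.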